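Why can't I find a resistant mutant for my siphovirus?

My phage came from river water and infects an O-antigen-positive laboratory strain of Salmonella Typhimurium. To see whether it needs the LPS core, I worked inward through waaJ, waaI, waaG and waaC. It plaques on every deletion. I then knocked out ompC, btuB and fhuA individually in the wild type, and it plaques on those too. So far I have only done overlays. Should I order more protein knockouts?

Make ΔwaaB first. Everything you describe fits a phage that needs a core sugar on smooth cells but can use a protein once O-antigen is gone. Your core deletions all remove O-antigen, and your protein deletions all retain the core, so each strain could leave one route open.

ΔwaaB separates these effects by dropping a side-branch galactose while the O-antigen stays on. Check that its silver-stained ladder looks like the parent's, then titre it and a complemented version against wild type. Loss of infection followed by rescue establishes that the galactose is needed, whatever the truncations did. If nothing changes, you have excluded that galactose alone.

Go beyond overlays, too. For each strain, sensitive or otherwise, incubate one phage per hundred cells for about 20 minutes and spin. The fraction bound is one minus the ratio of the supernatant titre to a no-cell control. Compare truncations with ΔwaaL, which lacks only O-antigen. Weak binding with normal plaquing suggests that the core assists attachment to rough cells.

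This behaviour has not been widely surveyed, so treat it as a possibility until you have those results.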